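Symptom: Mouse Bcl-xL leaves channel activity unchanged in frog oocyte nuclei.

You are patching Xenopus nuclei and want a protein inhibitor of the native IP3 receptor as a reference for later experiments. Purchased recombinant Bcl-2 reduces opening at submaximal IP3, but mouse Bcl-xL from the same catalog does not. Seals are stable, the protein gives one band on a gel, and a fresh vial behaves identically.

Likely cause: Recombinant Bcl-xL is often sold without its C-terminal anchor. Purified Bcl-2 tolerates that deletion when inhibiting IP3R1, whereas Bcl-xL can lose its effect. Support for this is narrow, so test it on the frog receptor as follows.

Remedy:

1. Read the residue range on the datasheet. If the tail is missing, obtain full-length protein. This is the most important change.
2. Request an intact mass even for a product labeled full-length. The tail can be cut during production, and neither an N-terminal tag nor a routine gel will reveal it.
3. Assay 8–500 nM on dye-filled liposomes with 100 nM Bax and 20 nM cBid, dividing by release without Bcl-xL. Good material should protect at tens of nanomolar. Folding and heat stability cannot certify activity, since tailless protein has both.
4. Patch with 0.1, 0.3 and 1 µM, including vehicle and both original products. Keep IP3 submaximal, because saturation can hide inhibition.

Attribute the fault to the anchor if the shortened Bcl-xL is the only protein that fails.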